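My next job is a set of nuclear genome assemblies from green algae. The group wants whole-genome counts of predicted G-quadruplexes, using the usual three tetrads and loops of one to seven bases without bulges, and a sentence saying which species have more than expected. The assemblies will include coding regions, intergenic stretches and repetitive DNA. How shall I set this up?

That mixture of regions could make composition uneven. In oral bacteria, some four in five genome-wide enrichment calls vanish when composition is preserved per kilobase. This isn't established for algae, so I'll check. I'll average 10–50 dinucleotide-preserving shuffles of whole contigs, do likewise within 1-kb windows, and scan everything identically. Both comparisons get one-sided Poisson tests, Benjamini–Hochberg corrected across species. A lost call won't prove chance origin, since local shuffling may absorb real signal. I'll give the group both answers, with repeated motifs flagged.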